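Seeing fluorescent Pseudomonas confined to host vacuoles, a hasty observer might decide that they normally stay there. However, the arabinose used to induce their fluorescence can itself reduce secretion and movement into the cytoplasm, for unknown reasons. Secretion-deficient mutants stay confined regardless.

Intense firing in the mouse dentate gyrus can deceive too, since strong expression of a slow calcium indicator makes the recorded neurons more excitable, sometimes to the point of seizures. In each case, labelling helps to create the behaviour observed.

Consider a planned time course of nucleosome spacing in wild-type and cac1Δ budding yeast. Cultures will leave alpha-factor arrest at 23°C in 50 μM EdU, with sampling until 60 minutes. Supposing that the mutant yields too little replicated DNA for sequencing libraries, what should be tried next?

Because the label acts inside working cells, it may itself cause the shortfall. EdU stands where the arabinose and indicator stood, and replication is the behaviour at risk. Simply harvesting later would pass off stressed chromatin as the mutant's normal state.

Although wild type tolerates this dose, cac1Δ can respond with checkpoint activation and a badly disrupted S phase. The evidence is sparse and the mechanism unknown. Whereas the bacteria need different labels, one method serves both yeasts. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest for 90 minutes, hold for another 60 in light medium, and release without EdU. Separate replicated MNase fragments in CsCl, allowing for about sixfold enrichment instead of twentyfold.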